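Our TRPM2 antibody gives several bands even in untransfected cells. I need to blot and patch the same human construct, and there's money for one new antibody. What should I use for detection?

I'd put a FLAG tag on the N terminus of your construct and spend the money on monoclonal anti-FLAG M2. N-terminally FLAG-tagged human TRPM2 has been widely used for both blotting and patching, whereas another TRPM2 antibody could be just as dirty. Leave the C terminus alone if you can, since the human channel needs its NUDT9H domain for gating.

1. Add the tag by PCR with a short flexible linker, and sequence the whole plasmid. Use separate or IRES-driven GFP to find cells for patching.

2. Harvest at 24 to 48 hours with protease inhibitors. Warm the lysate in reducing sample buffer at 37 °C for 30 minutes, because boiling can aggregate the channel.

3. Run about 20 µg on a 6 to 7.5% gel beside untransfected lysate, and wet transfer overnight at 30 V in the cold. Start with M2 at 1:1,000 and look for a transfection-dependent band near 170 kDa.

4. Patch tagged and untagged channels side by side once, with 100 to 500 µM ADP-ribose and about 1 µM free calcium in the pipette. Both should develop similar large, linear currents whose inward component collapses in NMDG. Avoid calcium-free, high-EGTA internals, which suppress activation.

If the band is faint, move to N-terminal 3xFLAG, which uses the same antibody, and recheck the currents. HA with the rat monoclonal 3F10 is a good alternative if your lab already has HA constructs or you need FLAG for a binding partner. If your HA vector tags the C terminus, use one copy followed immediately by a stop codon, because 3xHA there can strongly reduce currents even though the channel reaches the surface. I'd only buy another TRPM2 antibody if you need to detect native protein, and then only one validated against a knockout.

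While you're cloning, run transfected and untransfected lysates on that low-percentage gel and try the old antibody at a higher dilution. If a clear band appears near 170 kDa only after transfection, well separated from the others, it may be enough for simple expression checks.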